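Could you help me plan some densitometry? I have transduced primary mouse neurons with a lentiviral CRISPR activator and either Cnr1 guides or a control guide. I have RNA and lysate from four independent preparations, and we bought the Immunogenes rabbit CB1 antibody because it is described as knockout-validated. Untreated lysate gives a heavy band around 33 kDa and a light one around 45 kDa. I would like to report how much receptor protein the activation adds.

Your lanes look that way because the antibody recognizes species that migrate differently, and extra transcription need not feed them equally. Knockout validation only tells you which signals require the gene. After successful activation, expect the light 45 kDa band to rise roughly two- to fivefold while the heavy 33 kDa band barely moves. Measuring the heavy band would suggest failure, and pooling them would shrink the effect.

Here is my plan.

1. Record 45 kDa as your primary endpoint before imaging.
2. Run serial lysate dilutions to find linear conditions for each band, with two exposures if necessary.
3. Normalize each band to loading, then divide by that same band's control average. Report both results, labeled by apparent mass, since their identities are unsettled.
4. Use your RNA to confirm the direction of change, without expecting matching magnitudes.
5. Corroborate with a second antibody, such as Cayman's anti-CB1.

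The evidence for this pattern is narrow and other laboratories have had mixed results, so check that it repeats across your own preparations.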